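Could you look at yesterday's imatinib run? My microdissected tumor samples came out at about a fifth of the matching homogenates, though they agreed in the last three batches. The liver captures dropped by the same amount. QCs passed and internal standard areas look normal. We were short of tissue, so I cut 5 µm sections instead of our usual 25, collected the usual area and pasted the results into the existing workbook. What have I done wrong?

Almost certainly the workbook is still assuming 25 µm sections. The same area cut at 5 µm contains a fifth of the tissue, which matches your drop in both tumor and liver. QCs and internal standard wouldn't flag it, because the error comes afterward, in converting to tissue concentration.

Find the thickness, which may be buried in a fixed volume or mass factor, and set it to 5 µm in a copy. Yesterday's microdissected values should rise fivefold and match the homogenates.

You don't need a rerun provided the raw extract concentrations were above your lower limit of quantification. For any that weren't, collect five times the area or reduce the extraction volume. Record the correction, and make thickness a required entry for each batch.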